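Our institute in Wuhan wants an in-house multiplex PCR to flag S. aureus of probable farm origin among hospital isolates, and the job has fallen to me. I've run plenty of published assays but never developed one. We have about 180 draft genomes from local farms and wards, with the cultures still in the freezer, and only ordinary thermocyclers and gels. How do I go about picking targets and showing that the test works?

Let your genomes choose the targets. Assign STs, build a tree, and reserve a third for validation, keeping farms together. Use Panaroo and Scoary on the rest to find farm-associated genes, checking candidates against public genomes. Keep those in at least 70% of farm isolates and STs, and under 30% of both from wards.

I'd aim for markers for CC9 (the main Chinese pig lineage) and livestock CC398, plus scn (suggesting human adaptation) and nuc as an internal control. CC398 alone misleads because human-adapted strains are common in China. The canonical host SNPs miss China's own animal-adapted CC398 clade, which types as human, so locate it on your tree using public Chinese animal genomes, including MSSA. Try tet(L) as a farm marker rather than relying on tet(M), checking coverage in CC9 and CC398 separately, since it may vary.

Design primers in Primer-BLAST with melting temperatures near 60 °C and products of 150 to 700 bp, at least 70 bp apart. Test pairs singly, then combine at 0.2 µM each, optimise annealing and use 2% gels.

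Test the reserved isolates blind, including other staphylococci, and report sensitivity and specificity with confidence intervals. Finally, sequence flagged hospital isolates prospectively, since rare targets make false positives matter.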